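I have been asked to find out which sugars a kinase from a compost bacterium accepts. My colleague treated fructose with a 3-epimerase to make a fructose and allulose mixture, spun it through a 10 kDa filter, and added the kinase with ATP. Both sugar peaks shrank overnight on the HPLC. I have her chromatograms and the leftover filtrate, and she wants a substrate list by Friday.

I can't list both yet. Epimerase activity can survive filtration, and a kinase that takes only fructose would then drain allulose too as the mixture re-equilibrates. I'll spike some filtrate with fresh fructose and see whether allulose rises overnight. Unspiked filtrate would tell me nothing, since it is already at equilibrium. If it is active, I'll remove the activity another way and retest. Then I'll identify the sugar phosphates, sampling early, and offer each pure sugar separately. A sugar makes my list when it yields its own product in a reaction without epimerase activity.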